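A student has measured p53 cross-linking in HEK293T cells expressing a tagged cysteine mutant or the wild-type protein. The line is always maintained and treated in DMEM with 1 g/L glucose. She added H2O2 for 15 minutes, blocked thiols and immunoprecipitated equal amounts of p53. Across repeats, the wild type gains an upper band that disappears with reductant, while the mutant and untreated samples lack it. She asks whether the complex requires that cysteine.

Band intensity reflects the complex formed minus the complex reduced before thiol blocking. A blank lane can therefore mean either little formation or rapid removal. Rapid removal is a concern after high-glucose culture, which probably sustains NADPH-dependent reduction and calls for repeating the experiment in low glucose. These cells, however, were already grown and exposed at 1 g/L, and the wild-type band shows that complexes survive there. No medium change is needed, and the ordinary reading follows. She should quantify the bands and report that the detectable complex requires that cysteine under these conditions.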